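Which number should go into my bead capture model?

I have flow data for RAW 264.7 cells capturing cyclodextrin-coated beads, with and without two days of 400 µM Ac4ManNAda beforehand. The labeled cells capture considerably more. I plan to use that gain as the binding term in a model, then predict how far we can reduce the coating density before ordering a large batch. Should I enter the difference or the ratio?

Best answer: First run cyclodextrin-free controls: vehicle, your reagent, amantadine and adamantanecarboxylic acid (up to 800 µM), ManNAc (2 mM) and LPS. Your labeling itself elevates CD11b and pushes CD86 and F-actin about as high as LPS does, although nitric oxide stays flat. Free adamantanes partly mimic this, whereas ManNAc doesn't. The evidence is narrow, so confirm it by staining.

Both your numbers include that activation, so you could order too little coating. Instead, fit coated minus uncoated bead capture within one labeled batch. Enter labeled minus unlabeled capture of uncoated beads as a separate activation term.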